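A biochemist naturally assumes that a protein made in E. coli arrives without phosphate. Some arrives already phosphorylated, probably by the host, and a gel that separates the modified form then exaggerates the work of any kinase added afterwards.

A worm geneticist likewise expects a light-activation transgene merely to switch neurons on. Two copies of one such transgene can disturb the development of egg-laying neurons, for unknown reasons, which could pass for faulty signalling. The mechanisms differ, but in each case the starting material supplies part of the result.

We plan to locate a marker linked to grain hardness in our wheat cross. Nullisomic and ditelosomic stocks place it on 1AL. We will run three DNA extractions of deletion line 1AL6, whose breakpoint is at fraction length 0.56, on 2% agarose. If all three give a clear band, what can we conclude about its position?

Here too a standard material is presumed clean, so its own contribution would be read as data. Like the pre-existing phosphate, any surviving distal DNA gives a real signal with the wrong meaning, pulling the marker towards the centromere.

We could record only "1AL, bin unresolved". Line 1AL6 retains some markers from the outermost 39% of the arm, perhaps through translocation. There is no baseline to subtract, so score 1AL1 (0.17) and 1AL3 (0.61), checking with several known distal markers that their losses nest. Bands in both mean 0–0.17, a band in 1AL3 alone means 0.17–0.61, and no band means 0.61–1.00.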